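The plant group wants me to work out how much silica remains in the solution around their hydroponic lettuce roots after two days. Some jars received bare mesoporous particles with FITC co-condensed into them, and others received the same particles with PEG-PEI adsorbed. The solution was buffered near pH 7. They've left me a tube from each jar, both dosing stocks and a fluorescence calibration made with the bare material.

That calibration could credit the roots with removing particles that are still there. Although a cationic coating sounds as if it should brighten fluorescein, it may leave only a fifth to a twentieth of the signal. Those figures are uncertain in nutrient solution, so I'll measure both stocks at matched silica content.

For the amounts, I need standards from each stock in that solution. Standards, blanks and jar samples all get rocked overnight in 1 M NaOH to dissolve the silica. Then I'll read them (excitation 490 nm, emission 520 nm), subtract blanks and divide by each stock's own slope.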